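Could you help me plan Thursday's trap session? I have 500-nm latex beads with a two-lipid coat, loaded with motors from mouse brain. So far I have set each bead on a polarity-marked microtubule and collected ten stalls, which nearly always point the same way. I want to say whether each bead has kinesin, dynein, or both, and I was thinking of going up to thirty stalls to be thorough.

Spend the extra time on fresh placements. Thirty stalls in one orientation still sample only the motors engaged there, even with a lipid coating.

Record a few stalls, then lift the bead clear of the microtubule and coverslip. Turn the trap off briefly so the bead tumbles, without losing sight of it. Recapture it and record on the same microtubule. Call it "both" once it has stalled clearly each way.

Count each active placement as one trial. If the two directions are about equally common, require six matching placements before assigning a single motor type.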